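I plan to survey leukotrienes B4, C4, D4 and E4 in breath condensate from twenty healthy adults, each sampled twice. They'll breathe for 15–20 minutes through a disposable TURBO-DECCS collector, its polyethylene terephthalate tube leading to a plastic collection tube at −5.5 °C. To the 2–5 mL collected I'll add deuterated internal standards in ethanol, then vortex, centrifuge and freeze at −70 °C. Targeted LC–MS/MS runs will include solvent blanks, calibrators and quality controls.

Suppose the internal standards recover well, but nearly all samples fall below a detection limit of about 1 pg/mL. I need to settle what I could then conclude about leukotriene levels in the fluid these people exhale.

If my conclusion proved wrong despite clean controls, where would I look? The deuterated standards arrive only after collection, so they cannot report what happened during 15–20 minutes of contact with plastic.

Leukotrienes have hydrophobic tails, and condensate has almost no protein to keep them in solution. At 5 pg/mL, I would have only 10–25 pg in total, spread as droplets over a large surface. Hiding that takes about 80% loss, which is plausible at such trace amounts. Ethanol and vortexing might recover some from the collection tube, but nothing from the upstream tubing. Chemical breakdown worries me less during a short, cold collection.

I also have to allow for dilution of airway lining fluid by condensed water, roughly a thousandfold or more, so nanograms per millilitre in the airway could go undetected.

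I could conclude only that the recovered condensate usually contains less than about 1 pg/mL. I could not assign that ceiling to the exhaled fluid, because adsorption could be hiding higher levels. To settle it, I would pass aqueous standards at roughly 2–20 pg/mL through the whole chilled collector for the same duration, add internal standards afterwards, and compare with directly spiked samples, analysing a solvent rinse of each part too.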